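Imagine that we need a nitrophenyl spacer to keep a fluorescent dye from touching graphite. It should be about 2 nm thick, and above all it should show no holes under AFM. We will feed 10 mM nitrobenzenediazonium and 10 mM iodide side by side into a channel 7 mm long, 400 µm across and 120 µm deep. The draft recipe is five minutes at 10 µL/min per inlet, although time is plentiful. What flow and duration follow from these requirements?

Thickness depends jointly on flow and duration. After several minutes, slow and very fast flows leave about 1 nm, while intermediate flow leaves about 2 nm mid-channel. The draft therefore gives half our target. Two routes remain, which are raising the flow to 50 µL/min or waiting an hour for slow flow to nearly catch up. Intermediate flow leaves holes even after an hour, whereas slow flow gives continuous coverage. Another set-up would need faster and slower flows compared afresh, but here the coverage requirement decides it, and we run 10 µL/min per inlet for one hour.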